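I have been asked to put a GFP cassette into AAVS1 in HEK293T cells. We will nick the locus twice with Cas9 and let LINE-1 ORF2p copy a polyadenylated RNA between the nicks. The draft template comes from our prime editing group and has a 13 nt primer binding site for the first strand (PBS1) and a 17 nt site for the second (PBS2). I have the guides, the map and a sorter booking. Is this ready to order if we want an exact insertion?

That short PBS1 shares an RNA with a poly(A) tail. ORF2p favors poly(A) and extends mismatched primers, so the genomic flap can apparently start on the tail even without being T-rich. I should expect only about half the PBS1 reads to be clean, even if PBS2 exceeds 95%. Faulty insertions still glow, so sorting won't help.

I'll order both sites near 30 nt, aiming for roughly 80% clean PBS1 reads at similar efficiency. Going to 50 nt risks fewer insertions. These figures rest on little evidence, so I'll check them here.

In independent transfections, I'll sequence each junction separately and divide its indel-free reads by all its quality-passing reads. Gel cuts and analysis windows must retain insertions of tens of bases and 40–80 bp deletions. I'll compare common errors with the whole RNA, counting deletions separately. Inserted sequence from between PBS1 and the tail argues for lengthening PBS1, while other persistent errors call for new guides. After any redesign, I'll recheck both ends and the insertion rate, then confirm the payload with long reads.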